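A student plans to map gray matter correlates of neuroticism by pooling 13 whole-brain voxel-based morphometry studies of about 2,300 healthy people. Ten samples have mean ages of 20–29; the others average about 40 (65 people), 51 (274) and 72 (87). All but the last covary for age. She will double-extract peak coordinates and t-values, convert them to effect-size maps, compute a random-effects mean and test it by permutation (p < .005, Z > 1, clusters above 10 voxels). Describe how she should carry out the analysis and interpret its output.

My first thought is about age, since gray matter declines over adulthood and neuroticism tends to fall too, which could create a positive correlation. But she is pooling associations calculated within each study, so differences in average gray matter between young and old samples never enter the calculation. Twelve studies also adjust for age internally. The exception contributes 87 of about 2,300 people, roughly 4%, so it would need an unusually strong artefact to drive the result, and dropping it checks that directly.

Could the true association differ with age? It could, but the three older samples total 426 people, under a fifth of the pool. A different effect in them would most likely dilute the mean or add heterogeneity. With only three such samples, I would treat any age meta-regression as exploratory.

I give more weight to the threshold. It is conventional for seed-based d mapping, but it is uncorrected, and maps rebuilt from peaks omit subthreshold effects. That limits how firmly she can interpret a marginal cluster or an empty region.

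So I would have her proceed as planned. She should confirm that samples do not overlap, retain null studies, exclude region-of-interest results, convert coordinates to one space, and record both positive and negative peaks with each study's threshold. She can then reconstruct the maps, compute the random-effects mean and apply her permutation test. For each cluster, she should inspect the contributing studies, heterogeneity and funnel asymmetry, run leave-one-out analyses, and repeat the pooling with the ten young samples alone, expecting some loss of power. I would read stable clusters as modest, noncausal correlates of neuroticism in predominantly young healthy adults. The age mix is unlikely to have created them, though it gives little basis for extending them to old age.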